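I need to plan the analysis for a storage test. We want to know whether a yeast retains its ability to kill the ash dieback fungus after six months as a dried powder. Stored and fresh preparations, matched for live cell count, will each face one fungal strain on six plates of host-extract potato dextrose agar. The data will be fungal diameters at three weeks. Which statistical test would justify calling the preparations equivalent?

An equivalence test comes to mind, but it can only vouch for the variable I feed it. Here the claim concerns one property and the data concern another. If a treatment kills only after its target has done most of its growing, it can lose that power with almost no change in the target's final size.

Killing by these yeasts may work like that, through delayed lysis. Whatever the mechanism, lethal and non-lethal yeasts can inhibit this fungus about equally. I don't know that drying separates the two abilities, but if it does, I could certify a powder that now only slows the pathogen.

So the analysis needs a second response, regrowth after coculture. I'll use two fungal strains, including one that the fresh yeast is known to kill, since susceptibility varies. Fungus-only plates will provide the reference, and a non-antagonistic yeast will show how much inhibition even a useless preparation might give. From each plate I'll transfer a uniform plug of mycelium to fresh medium, wait about two weeks, and calculate regrowth as a percentage of the reference, flagging yeast carryover.

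I'll set acceptable margins beforehand for both inhibition and regrowth, and analyse each strain separately. The powder passes only if it inhibits comparably and still prevents regrowth wherever the fresh yeast does.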